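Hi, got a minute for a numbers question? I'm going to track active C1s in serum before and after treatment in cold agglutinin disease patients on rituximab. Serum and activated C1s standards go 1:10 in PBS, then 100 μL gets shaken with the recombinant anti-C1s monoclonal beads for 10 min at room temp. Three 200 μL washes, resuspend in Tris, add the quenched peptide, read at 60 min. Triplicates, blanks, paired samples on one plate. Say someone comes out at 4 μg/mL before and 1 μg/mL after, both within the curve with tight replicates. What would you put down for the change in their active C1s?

Let's start with amounts. Each capture gets 10 μL of serum, so we have 40 ng of active C1s before and 10 ng after. Total C1s is roughly 300 to 500 ng, which could compete if the antibody also binds inactive forms. But typical bead doses carry roughly micrograms of antibody, and competition would have to change fourfold between visits to erase our result. Incomplete capture in ten minutes and peptide consumption over an hour are shared with the standards, and we're within their curve.

Does treatment interfere? Rituximab binds CD20, so it neither blocks C1s nor competes for the beads, and we wash it away.

Cold agglutinins can activate complement on red cells while blood cools, so we want the usual warm clotting and separation for these patients at both visits. Once the red cells are gone, ten minutes at room temperature offers the antibodies essentially no target.

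With that routine handling, we put down a fall from 4 to 1 μg/mL in serum active C1s, which is 3 μg/mL, or 75%. Since standards and sera were both diluted 1:10, we apply no further dilution factor when using the standards' undiluted concentrations.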